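# Liposomes that make a nucleotide also support replication of their inactive neighbors' DNA

When selection in liposomes depends on an encoded enzyme making a nucleotide, encapsulating genotypes separately does not guarantee that the benefit stays with the producer. The benefit spreads in selections for guanylate kinase, which lets its own gene be copied when dGMP is supplied in place of dGTP. The setting is cell-free PURE expression with φ29 DNA replication, inside freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes (50/36/12/2 mol%). Templates lacking the kinase gene do not replicate alone, but replicate substantially when their liposomes are mixed with separately prepared producer liposomes. The producers still amplify more.

It is tempting to reuse a membrane that supports expression and replication, and assume that a charged product stays inside. But selection requires a gene to benefit its own template more than its competitors, and cross-feeding erodes that advantage. It is also easy to blame weak enrichment on active and inactive DNA being loaded together. Diluting the DNA reduces such co-encapsulation, but cross-feeding occurs even when the genotypes start in different liposomes. The likely reason is nucleotide leakage through the membrane, although fusion or transient rupture could also share contents.

For this selection, include 30 mol% cholesterol. In 1:1 mixtures of separately prepared liposomes, it roughly doubles the producers' amplification advantage, though it only partly restores the link between a gene and its benefit. A working composition is DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. In these liposomes, the active template also amplifies preferentially when both DNAs are mixed before encapsulation. Form the liposomes from freshly prepared lipid-coated beads, because storing cholesterol-containing beads at −20 °C for more than two days can compromise the reaction.

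The extent of cross-feeding and the benefit of cholesterol aren't established for other nucleotides or small molecules, membranes or preparation methods. In such a system, incubate inactive-template liposomes alone and mixed 1:1 with separately prepared producers, mixing after any freeze-thaw steps and keeping DNase outside. Compare the inactive template's start-to-end fold amplification by template-specific qPCR. Extra amplification in the mixture shows cross-feeding, whatever the route.

The cholesterol-free membrane supports modest enrichment when selection depends on T7 RNA polymerase or on β-galactosidase making allolactose to relieve LacI repression, so it remains a reasonable choice for those selections. When selection depends on a free nucleotide, start with freshly prepared membranes containing 30 mol% cholesterol, and expect some inactive DNA to amplify anyway.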